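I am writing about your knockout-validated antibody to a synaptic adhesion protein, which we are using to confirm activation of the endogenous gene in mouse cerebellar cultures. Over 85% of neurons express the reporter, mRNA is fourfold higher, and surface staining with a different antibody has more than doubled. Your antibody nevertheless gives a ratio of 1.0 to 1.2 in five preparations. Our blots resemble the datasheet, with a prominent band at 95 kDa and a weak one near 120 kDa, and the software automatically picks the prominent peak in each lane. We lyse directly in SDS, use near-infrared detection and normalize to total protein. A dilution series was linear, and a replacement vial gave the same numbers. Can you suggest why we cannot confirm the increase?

The software may well be measuring the wrong band. My best guess is that the increase is in the weak 120 kDa band. Even if both bands vanish in a knockout, the prominent one can stay flat after activation while the weak one rises. This does not hold for every protein, so check it in your samples.

First, reanalyze your five existing blots with a fixed box around each band and local background subtraction, and check which bands are lost in the knockout image, since validation can mean that just one disappears. The result should separate these possibilities:

- If both disappear and only 120 kDa rises, make it your primary readout and confirm in fresh preparations. Report the bands separately, as summing dilutes the increase. They could differ in glycosylation or splicing, so label them by mass until tested. Endo H should shift an immature form, whereas PNGase F should shift any N-glycosylated form.
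- If only the 120 kDa band disappears in the knockout and it rises in your samples, 95 kDa is a cross-reaction, so quantify 120 kDa alone.
- If neither rises, the increase may be confined to the surface pool or to an isoform this antibody misses. Try surface biotinylation, and blot with your staining antibody if it works on westerns.

If the knockout image is ambiguous, knockdown in your own cultures is the best test of specificity. Also recheck linearity for the 120 kDa band, which may need 20 to 30 µg per lane and a 7.5% gel. Another vial is unlikely to help.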